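Seeing the same plasma metabolites fall after oral and injected vancomycin, a hasty reader would decide that a rat's gut bacteria cannot be responsible, since injection supposedly bypasses them. But some injected drug possibly reaches the intestine in bile, so subtracting that group can remove part of the very effect being sought.

A related error arises when fly neurons are silenced with a toxin and an inactivated version defines normal behaviour. Those control larvae can themselves be less attracted to pheromone, possibly from indirect toxicity, which only larvae expressing neither version reveal. In both cases an intervention has been mistaken for the absence of one.

**Worked case**

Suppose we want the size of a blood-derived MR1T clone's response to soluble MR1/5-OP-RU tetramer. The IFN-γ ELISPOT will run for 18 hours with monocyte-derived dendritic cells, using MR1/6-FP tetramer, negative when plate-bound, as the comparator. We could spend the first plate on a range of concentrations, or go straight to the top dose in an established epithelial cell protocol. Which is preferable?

The comparator is again an intervention, and its good record comes from an assay without presenting cells. It occupies the position of the injected rats and the control larvae, and nothing yet corresponds to an untouched animal. Any spots it causes will be written off as background, making the clone seem less responsive than it is.

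The range of concentrations is preferable. At high doses with dendritic cells, MR1/6-FP can activate a clone that does not respond to it on a plate. The cause is unknown, and evidence from one clone cannot fix the onset for another. Titrate both tetramers in parallel from well below 0.1 pM, and supply the missing untouched group with wells of dendritic cells and T cells alone. Expect 5-OP-RU to be half-maximal near 0.2–1 pM, and 6-FP to lie flat with a possible late upturn. Measure the response at an unsaturated dose below any such rise.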